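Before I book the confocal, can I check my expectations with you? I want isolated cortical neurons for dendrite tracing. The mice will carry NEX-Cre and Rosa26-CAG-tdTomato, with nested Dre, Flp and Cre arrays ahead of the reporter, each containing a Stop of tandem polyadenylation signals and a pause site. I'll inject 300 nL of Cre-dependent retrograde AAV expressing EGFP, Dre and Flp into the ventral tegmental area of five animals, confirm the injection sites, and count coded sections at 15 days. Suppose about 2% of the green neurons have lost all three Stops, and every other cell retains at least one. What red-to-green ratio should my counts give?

The detail I notice is that a cell can be just one Stop away from red, with a strong CAG promoter pushing against it. Could a cryptic splice skip that last Stop and give you red cells without full recombination? It would need a usable donor upstream and an acceptor beyond the polyadenylation signals, it would have to leave tdTomato translatable, and it would have to outcompete cleavage often enough to fill a neuron with visible protein. Tandem polyadenylation signals are the standard way of keeping Rosa26 CAG reporters dark, the pause site helps termination further, and nothing you describe suggests such a splice route. Any trace of leak should give a faint background, far below the brightness of a fully recombined cell, so I don't see it changing your counts.

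That leaves the arithmetic. Dre and Flp arrive on the same virus as EGFP, so the red cells should be a subset of the green ones, which are NEX-Cre-positive pyramidal neurons projecting to the injection site. Fifteen days is reasonable for a reporter this bright to accumulate.

You should get a red-to-green ratio of about 0.02, or one red neuron per 50 green, counting double-labelled cells in the green total. For 1,000 green neurons, expect roughly 20 red, give or take four or five from sampling alone. That sparseness should suit dendrite tracing, so go ahead and book the confocal.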